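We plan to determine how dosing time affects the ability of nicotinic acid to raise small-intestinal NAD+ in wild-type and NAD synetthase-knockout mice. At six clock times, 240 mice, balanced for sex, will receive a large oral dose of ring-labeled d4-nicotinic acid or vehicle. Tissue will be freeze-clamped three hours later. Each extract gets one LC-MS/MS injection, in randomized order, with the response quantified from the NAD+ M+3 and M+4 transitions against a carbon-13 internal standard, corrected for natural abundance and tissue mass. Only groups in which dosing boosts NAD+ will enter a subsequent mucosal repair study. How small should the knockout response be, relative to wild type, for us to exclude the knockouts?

Entry to the repair study depends on a rise in NAD+, so any cutoff must be tied to the size of that pool. Ring-labeled d4-nicotinic acid produces M+4 NAD+, and redox cycling exchanges the deuterium at ring position 4 to give M+3. Together, these transitions measure NAD+ derived from the dose. They omit the unlabeled pool, M+0.

That omission matters because intestinal NAD+ turns over on a scale of hours. Consider two hypothetical tissues, each starting with 100 units. One ends with 100 unlabeled and 30 labeled units, while the other ends with 70 unlabeled and 30 labeled. Their measured responses are identical, yet only the first has gained NAD+. Vehicle controls cannot separate these cases, since their corrected labeled signal is essentially zero whatever their pool size. Freeze-clamping, randomization and the internal standard deal with degradation, drift and ion suppression, but cannot supply the missing quantity.

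Nor can the knockouts be assumed to remain unlabeled. Loss of NAD synthetase blocks the direct route from nicotinic acid, but gut microbes can convert an oral dose into amidated precursors that the host salvages without that enzyme. Knockouts could therefore show appreciable labeling with no net gain. Wild-type labeling is likewise an unknown mixture of replacement and expansion, so it is an unreliable denominator.

No knockout-to-wild-type ratio from this method is a sound exclusion threshold, and using one carries a real risk of advancing groups whose NAD+ never rose. Because each extract is injected only once, the M+0 transition should be added before any samples are run. Total NAD+, labeled plus unlabeled, can then be compared with vehicle within each genotype and clock time, and the knockouts excluded wherever that comparison fails to support an increase.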